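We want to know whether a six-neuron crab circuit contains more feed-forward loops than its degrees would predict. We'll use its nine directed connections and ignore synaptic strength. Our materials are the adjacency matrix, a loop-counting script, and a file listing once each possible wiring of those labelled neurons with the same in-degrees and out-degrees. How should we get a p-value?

A probability from one batch of reference networks often deserves distrust, because the batch may reflect where its generation began. Edge switching can remain in a small corner of the possibilities, making a loop look significant in one run and marginal in another.

For that to happen, some possibilities must be missed or visited too often. Your file contains every one exactly once. It is the entire null population, so there is no seed or sampling history for the answer to depend on.

One ordinary pass will do. Count the loops in each wiring, using raw counts because you asked about number, whereas concentration would measure their share of connected triplets. Divide the number of wirings with at least as many loops as yours, including your own, by the total. Report that fraction as the exact p-value.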